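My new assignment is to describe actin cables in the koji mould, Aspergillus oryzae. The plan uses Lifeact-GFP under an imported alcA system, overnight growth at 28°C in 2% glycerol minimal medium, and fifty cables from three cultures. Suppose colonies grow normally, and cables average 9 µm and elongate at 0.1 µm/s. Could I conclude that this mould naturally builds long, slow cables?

The word "naturally" bothers me, because every cable I measure will be decorated with my label. A label in contact with a living system can move it to a new state, and all the replicates will then agree on that state. I remember that macrophages given an adamantane-tagged sugar, merely so that they can bind coated partners, become activated by the labelling itself, probably through the adamantane.

For me the suspect is Lifeact, with stabilised actin as the altered state. I could end up presenting an effect of my construct as koji biology.

In A. nidulans, alcA on glycerol makes enough Lifeact to leave cables about three times too long and six times too slow, with colonies of normal size. My supposed values would look just like that, though resemblance isn't proof in another species. The fix there is 2% threonine plus 0.01% glucose, an inducer with a trace of repressor, which drops expression below the glycerol level and largely restores dynamics. I'll try that and a few neighbouring glucose concentrations, verify that the tips really are dimmer, and measure the faintest trackable cables. If they shorten and speed up, I'll reject the glycerol values and work at the lower expression.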